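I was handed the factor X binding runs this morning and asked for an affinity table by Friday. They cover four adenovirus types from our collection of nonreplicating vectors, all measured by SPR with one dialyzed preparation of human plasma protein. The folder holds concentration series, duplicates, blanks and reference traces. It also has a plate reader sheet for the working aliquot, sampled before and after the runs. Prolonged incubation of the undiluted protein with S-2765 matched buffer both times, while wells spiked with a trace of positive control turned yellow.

The main job is a sound global fit for each vector, so I will subtract the references and blanks, apply a 1:1 model and take koff/kon as KD.

Does the plasma source mean I need new runs? It could if the preparation carried active factor Xa. That contaminant can affect some adenovirus types and leave others alone, which would undermine my table even though everyone used the same tube. With an untested stock, I would incubate with 125 µM GGACK on ice for 30 minutes and then dialyze.

But S-2765 is a chromogenic Xa substrate. The actual aliquot showed no activity at full strength, either before or after use, and the spike shows that the assay could detect a trace in that sample. I have direct evidence that a clean gel could never give me, and no reason to add inhibitor or repeat the experiment.

I will inspect duplicates and residuals as usual, leave out constants from any series that fails to fit, and send the table.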